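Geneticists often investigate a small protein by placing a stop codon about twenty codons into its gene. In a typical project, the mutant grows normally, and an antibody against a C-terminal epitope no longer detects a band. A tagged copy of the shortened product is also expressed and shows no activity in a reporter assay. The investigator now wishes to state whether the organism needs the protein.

The fragment that was tested carries a tag, whereas the fragment in the mutant does not. A peptide of about twenty residues can apparently keep full activity yet lose it when given even a small epitope. It also escapes a blot directed at the C terminus. The evidence comes from a single protein, so the frequency of this behavior is unknown.

To check an allele, list its possible products, including those from downstream in-frame starts, and construct a null that makes none. Assay the untagged nonsense allele, the null, wild type and an empty control together, with transcripts as similar as possible. Normalize the signals and calculate:

Retained activity = (null − mutant)/(null − wild type).

Results near zero support loss of function, and results around one or higher indicate surviving activity. Trust a fusion only if it matches its untagged counterpart, since moving or exchanging the tag is no substitute.

Finally, examine growth in the null. Normal growth shows dispensability under those conditions. A defect confined to the null calls for a rescue test with the untagged fragment.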